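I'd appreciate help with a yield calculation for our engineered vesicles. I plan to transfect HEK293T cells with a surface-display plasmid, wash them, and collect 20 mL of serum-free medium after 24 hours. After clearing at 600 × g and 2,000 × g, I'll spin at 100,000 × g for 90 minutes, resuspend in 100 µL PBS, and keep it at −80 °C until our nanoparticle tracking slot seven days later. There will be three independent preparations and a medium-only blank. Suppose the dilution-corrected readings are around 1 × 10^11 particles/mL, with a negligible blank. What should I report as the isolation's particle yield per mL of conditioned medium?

The week frozen in plain PBS affects what your number means. Without a protectant, vesicles stick to tube walls and can rupture or aggregate during freezing and thawing. Losses of tens of percent or more are plausible, and they would pass directly into an absolute yield. All three preparations share this bias, and the blank cannot reveal it.

The arithmetic is 1 × 10^11 particles/mL × 0.1 mL ÷ 20 mL, or 5 × 10^8 particles per mL of conditioned medium. Report that, with the standard deviation across preparations, as "particles recovered after seven days at −80 °C in PBS and one thaw." It probably underestimates the fresh isolation yield, by an amount these readings cannot tell you.

To get the isolation yield itself, time the harvests so that you can count on the day of pelleting. If that is impossible, freeze in low-binding tubes with trehalose and a little albumin, run that buffer as a blank, and check recovery once against a fresh aliquot.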